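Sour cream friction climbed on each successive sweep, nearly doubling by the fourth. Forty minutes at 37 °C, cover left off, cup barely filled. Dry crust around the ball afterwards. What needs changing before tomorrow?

Your sample most likely dried out, so fill the cup properly and put the cover on. A thin layer of sour cream loses water quickly at 37 °C, and the concentrated protein and crust get dragged into the contact.

Tonight, soak the ball and cup in warm detergent solution, wipe off all the crust, then rinse with deionised water and ethanol. Replace any pins or discs that look scuffed or won't come clean. Tomorrow, load enough to cover the contacts by 2 to 3 mm, and weigh it so that every loading matches. Put water in the solvent trap, or tuck damp tissue inside the cover, clear of the shaft and sample. Preheat the empty cup, allow about five minutes covered after loading, and aim to finish within 15 to 20 minutes. The slowest speeds usually take longest, so trim those if you don't need them.

Make the first run a check, though, with the same four sweeps over the full forty minutes. If the edge stays moist and friction no longer climbs, you've fixed it. The sweeps may still differ as the surfaces run in and shear and warmth change the cream. If so, keep the first and average only same-numbered sweeps across loadings.

If friction still climbs, look at the sample before cleaning up. A channel around the ball means the cream is being pushed aside and isn't flowing back, so lift the ball and redistribute it between sweeps, or lower the top speed. Free whey or a film on the ball points to warmth and shear separating the cream or depositing protein. In that case, use a fresh loading for each curve, with the same timing. If even fresh sample on clean surfaces reads high, fit new pins or discs.

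Leave today's later sweeps out of your results, and keep the first only if it matches tomorrow's first sweeps.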